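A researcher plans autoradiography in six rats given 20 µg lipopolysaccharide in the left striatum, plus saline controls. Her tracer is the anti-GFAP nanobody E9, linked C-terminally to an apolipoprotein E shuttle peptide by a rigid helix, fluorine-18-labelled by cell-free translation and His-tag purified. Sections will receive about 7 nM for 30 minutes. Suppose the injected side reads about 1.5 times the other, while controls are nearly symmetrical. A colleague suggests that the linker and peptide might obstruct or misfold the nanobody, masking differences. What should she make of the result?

Lipopolysaccharide provokes local astrogliosis and raises GFAP, and sectioning exposes this intracellular protein to the tracer. Higher binding on the injected side is therefore expected, while the symmetrical controls argue against needle injury as the main cause.

Obstruction by the fusion is possible in principle, but a nanobody's C-terminus lies at the opposite end from its binding loops, and a rigid helix tends to hold the peptide away. Nanobodies also fold robustly and usually tolerate such additions. To mask the difference, binding would have to weaken until background dominated both sides, which fits poorly with a 50% excess. Partial impairment could compress the ratio, but would not create it.

The peptide might instead bind lipoprotein receptors or heparan sulfate in inflamed tissue. To explain the result, however, that binding would have to survive washing and be strongly one-sided at only 7 nM. A minor contribution is more plausible, and competition with excess unlabelled E9 lacking the peptide would measure it.

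She should read the result as the tracer retaining useful binding and detecting lipopolysaccharide-induced astrogliosis, with no reason to redesign the linker. The ratio includes nonspecific background, so it need not equal the fold change in GFAP, and binding to sections does not establish brain entry in vivo.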